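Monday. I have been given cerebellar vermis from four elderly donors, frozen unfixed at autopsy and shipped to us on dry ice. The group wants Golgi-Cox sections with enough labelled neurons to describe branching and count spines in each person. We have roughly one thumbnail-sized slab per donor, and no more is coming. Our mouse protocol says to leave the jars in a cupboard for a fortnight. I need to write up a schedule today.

The cupboard worries me. Once thawed, this tissue will start digesting itself, probably faster than the stain can enter, and I could forfeit around three quarters of the neurons I might have seen. I will put 3 mm pieces straight into prechilled solution and keep the jars dark in ice water, topping up the ice and renewing the solution about weekly. Filling is slow there, so I am booking 30 days. Somewhat shorter visible dendrites are worth the extra cells and spines. The evidence is modest, so one offcut goes in the cupboard for comparison.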